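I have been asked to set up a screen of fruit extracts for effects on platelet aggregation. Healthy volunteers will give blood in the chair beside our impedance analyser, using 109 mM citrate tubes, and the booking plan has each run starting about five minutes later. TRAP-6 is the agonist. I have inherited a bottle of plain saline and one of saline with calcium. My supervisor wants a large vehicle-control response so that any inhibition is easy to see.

My instinct is to replace the calcium that citrate binds, but I need to settle the timing first. Calcium helps once blood has rested. At five minutes I should expect its TRAP response to be about 30% short of the rested value, whereas plain saline already gives its full response and appears to come out ahead.

So I will use 154 mM NaCl without calcium. I will incubate 300 µL of warm saline with 300 µL of blood for three minutes at 37 °C, add 20 µL of 1 mM TRAP-6 and take the six-minute area.

Extract and vehicle must run side by side. Otherwise, sample age could masquerade as an extract effect. If the screen needs successive runs, I will move everything to 30–120 minutes and use saline with 3 mM CaCl₂.

The evidence is thin and may not carry over to inhibited platelets. I will first split blood from several volunteers, run both diluents at five and 30 minutes, and calculate the mean paired difference and its confidence interval at each time.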